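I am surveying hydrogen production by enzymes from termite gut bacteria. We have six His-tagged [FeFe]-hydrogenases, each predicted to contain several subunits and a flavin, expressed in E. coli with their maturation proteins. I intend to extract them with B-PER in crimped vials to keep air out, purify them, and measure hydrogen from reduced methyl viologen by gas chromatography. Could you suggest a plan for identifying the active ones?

Make sonication your default, since detergent extraction can yield intact-looking complexes that score as false negatives. Air is manageable with nitrogen-saturated buffers and argon over the pellets and lysates. Include 1 mM DTT and 2 mM FMN, which may account for part of the benefit, and pulse in ice water. Measure hydrogen production per milligram before and after purification. This advice derives from just one complex, so if you need B-PER, first compare both methods on split pellets with identical additives. Test each candidate with and without fresh dithionite too, once you know your resin tolerates it.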